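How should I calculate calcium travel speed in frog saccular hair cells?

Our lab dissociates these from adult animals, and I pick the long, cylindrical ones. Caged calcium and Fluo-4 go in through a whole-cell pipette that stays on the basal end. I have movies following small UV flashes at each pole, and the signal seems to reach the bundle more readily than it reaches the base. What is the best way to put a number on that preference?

Movies like yours are produced by calcium moving through a cell that is connected to a huge reservoir of cage. Unphotolyzed cage is a chelator, and the pipette renews it while removing the cell's own buffers. Calcium approaching the base therefore probably meets a sink. This arrangement can slow spread severalfold and create a preference just like yours, so get your number from intact cells, even at the cost of unknown concentrations. Patching halfway along is untested and would leave the sink in the path.

Dissolve NP-EGTA AM and Fluo-4 AM in DMSO at 4 mM each. The rodent recipe calls for diluting each freshly to 20 µM in DMEM containing 250 µM sulfinpyrazone, which helps retain dye. Incubation lasts 40 minutes at 37°C, followed by three L-15 rinses and immediate imaging at room temperature. For frog cells, use media of amphibian osmolarity and a temperature they tolerate. Isolated adult cells may also need gentler loading, so check their health first.

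With no pipette attached, flash one pole using a spot roughly 5 µm wide. Try about 5 ms, and extend it only enough to get a measurable signal at the other pole. Go confocal if nearby cells contribute fluorescence.

For every pixel, average the preflash frames to get F₀, then map (F − F₀)/F₀ over axial position and time. Find when each position reaches half its peak. The slope of distance against that time is your speed. Compare the directions within one loading batch at matched amplitudes.

Flat tops that last longer in bigger responses suggest saturation, so reduce the flash. A delayed spatial peak away from the spot suggests that stores are contributing.

The sink explanation is unproven, the supporting evidence is sparse and comes from young rodents, and ester loading adds buffering too. Your own check is whether the preference survives in unpatched cells.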